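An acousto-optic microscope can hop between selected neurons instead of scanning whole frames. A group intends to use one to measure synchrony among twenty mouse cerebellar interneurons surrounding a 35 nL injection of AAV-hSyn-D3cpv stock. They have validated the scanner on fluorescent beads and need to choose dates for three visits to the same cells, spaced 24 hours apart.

Expression sets both ends of the window, whichever scanner is used. Indicator becomes sufficient by days 3–4, while damage may appear around day 6, or day 12 with mannitol. The customary three-week wait misses both windows.

Take cautious deadlines D of 5 and 10, respectively. Since n visits spaced s days apart span (n − 1)s, the latest start is D − (n − 1)s, here day 3 or day 8. Recovery takes three days, so choose mannitol, train beforehand and record on days 5–7. Verify these thinly supported deadlines with serial pilot stacks.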